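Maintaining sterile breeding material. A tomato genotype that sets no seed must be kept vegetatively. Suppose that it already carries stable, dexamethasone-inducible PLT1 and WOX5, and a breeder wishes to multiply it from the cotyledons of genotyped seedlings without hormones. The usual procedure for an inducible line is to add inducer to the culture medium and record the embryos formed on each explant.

In such tomato lines, dexamethasone throughout the medium produces many structures that never pass the globular stage. Local delivery yields fewer embryos, but they can complete development. Equilibrate 10 µl calcium alginate beads in liquid culture medium, then in the same medium containing 10 µM dexamethasone. Rest a bead on each cotyledon's upper surface, over agar containing neither hormones nor inducer. Detach embryos at the cotyledonary stage and raise them without dexamethasone. Because support for this technique is qualitative, check rooted plants per explant before entrusting a valuable genotype to it.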